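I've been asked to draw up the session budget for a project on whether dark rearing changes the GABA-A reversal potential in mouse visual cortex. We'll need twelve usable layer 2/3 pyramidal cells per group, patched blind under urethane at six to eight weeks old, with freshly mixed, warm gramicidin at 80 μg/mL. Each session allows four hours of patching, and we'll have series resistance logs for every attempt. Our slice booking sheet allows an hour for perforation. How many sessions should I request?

The hour on that sheet comes from slices, and we'll be in living mice with a mix that works quickly. In this preparation, successful patches drop about twentyfold in series resistance, to around 50 MΩ, within 10 minutes. Practical experience suggests that those still above 100 MΩ by then won't come good. An hour's wait would probably waste 50 minutes per failure and inflate my request.

I'll therefore budget around these steps.

1. Just before recording, I'll warm the internal (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C and add gramicidin A from 4 mg/mL DMSO stock to 80 μg/mL. I'll vortex for 40 seconds, sonicate for 20 and back-fill.
2. I'll time from the gigaseal and record once resistance stabilizes below 100 MΩ. At 10 minutes, a patch above that gets replaced, while one below it and still falling gets time to settle.
3. I'll reject ruptures, seen as a sudden, sustained reversal shift toward 0 mV. Intact control cells should sit near −80 mV.
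4. I'll log all attempts, and remake the mix if most seals don't perforate.
5. For each group, I'll divide usable cells by total hours in the first sessions. Sessions needed will be 12 ÷ (4 × usable cells per hour), rounded up.

I can't be sure that slow patches never mature, since they may just be dropped or lost first. With a mix that gives fast patches, I can use spare approved time to follow about ten slow ones for up to an hour, counting losses and ruptures as failures. That would expose only a large benefit from waiting. I'll lengthen the limit if waiting yields more usable cells per hour than restarting, and I'll write the request on 10 minutes per seal.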